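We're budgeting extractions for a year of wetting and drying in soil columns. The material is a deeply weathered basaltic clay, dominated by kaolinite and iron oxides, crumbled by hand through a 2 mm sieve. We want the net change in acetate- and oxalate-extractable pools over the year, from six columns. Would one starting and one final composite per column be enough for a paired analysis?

Pairing relies on the starting sample being a fair zero. When a reference carries extra signal, real gains disappear, much as a "neutral" insert that suppresses RNA splicing hides true suppressors.

With crushed basalt, that is a serious problem. Fresh, rinsed grains can out-yield those weathered for 20 months, probably because broken primary minerals dissolve readily, so one reports operational pools and compares against equally leached controls.

That needs fresh rock surfaces to supply much of the extract. Your clay is already dominated by secondary minerals, and hand crumbling merely separates aggregates. Its starting pools are the ones you want to follow. Take the twelve composites, prepare and extract them identically with reagent blanks, and report the mean of the six paired differences with its confidence interval.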